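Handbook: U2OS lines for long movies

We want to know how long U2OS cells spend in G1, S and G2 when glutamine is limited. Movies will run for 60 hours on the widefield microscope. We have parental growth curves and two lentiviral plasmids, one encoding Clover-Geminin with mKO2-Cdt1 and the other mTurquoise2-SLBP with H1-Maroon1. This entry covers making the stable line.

1. Remove H1-Maroon1 before packaging. Check the map, digest the SLBP plasmid with EcoRI, gel-purify the backbone, religate and sequence the junction. The histone is a tempting sorting marker, but its stable expression can slow U2OS proliferation and distort your timings. The other three reporters resolve G1, S and G2.
2. Insert SV40-driven resistance cassettes at MluI, neomycin for SLBP and hygromycin for Geminin/Cdt1, because every remaining color oscillates.
3. Package separately, transduce with both and select for four to seven days. Start near 200 µg/mL G418 and 150 µg/mL hygromycin, adjusting by kill curve because sensitivity varies.
4. Sort an asynchronous culture at least 48 hours after splitting. Plot Geminin against SLBP, colored by Cdt1, and collect along the cycling trajectory. Reject Geminin-low cells brightest for Cdt1 and SLBP, since these are often quiescent or senescent.
5. Freeze early and replace cultures within a month to limit drift.
6. Check growth against parental cells, verify gates by DNA content and film a 60-hour pilot. Evidence for the histone's effect is limited, so confirm that your own line behaves normally.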